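Anyone testing a protein against lipids spotted on a membrane would assume that blocking comes first. Yet that order can erase real binding, possibly because bulky blocker settles over the tiny lipid heads. Adding protein and blocker together helps.

I also read that a protein fished from cell extract can fail to bind its bait once purified into pairs. The contact surface probably lies between the subunits, since splitting them restores binding. Both negatives seem to reflect access to something that was present all along.

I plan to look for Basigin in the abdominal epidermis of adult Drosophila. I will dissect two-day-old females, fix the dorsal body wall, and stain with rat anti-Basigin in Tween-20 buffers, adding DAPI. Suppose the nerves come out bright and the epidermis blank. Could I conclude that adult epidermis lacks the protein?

Here too, something reaches the target before the probe and could obscure it. Fixative arrives first, like the blocker, and Basigin might be recognisable in only one setting, like the paired protein. In larvae, fixing first abolishes epidermal staining while sparing neurons and neuromuscular junctions, for reasons unknown. For adults that is only a suspicion, but bright nerves couldn't justify claiming absence.

I know no equivalent of splitting the pairs, so I'll borrow the larval procedure: primary on live tissue, 1:100 in detergent-free saline for 15 minutes, three rinses, then 18 minutes in 4% paraformaldehyde. I'll keep Tween-20, avoid Triton, and image fixed-first and no-primary samples identically. Any epidermal signal that emerges gets checked against a GFP protein trap.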